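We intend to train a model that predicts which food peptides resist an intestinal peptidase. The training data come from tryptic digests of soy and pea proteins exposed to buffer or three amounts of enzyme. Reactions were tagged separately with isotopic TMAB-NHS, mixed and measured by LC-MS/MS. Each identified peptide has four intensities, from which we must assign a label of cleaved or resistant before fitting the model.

The usual approach labels every depleted peptide as cleaved, but this can teach a model the chemistry of the tags. Contaminants in TMAB-NHS can iodinate Tyr and His and cyanylate Cys. If f is the fraction diverted in a channel, the measured ratio equals the true ratio × (1 − f_enzyme) / (1 − f_control). Because the error depends on sequence, a model can learn it, and cross-validation on the same data will not expose it.

We will first search for additions of 125.897 and 251.793 Da on Tyr and His and 24.995 Da on Cys. We will then withhold every peptide bearing any of these residues from both training and evaluation, whether or not a side product appears. Unmodified forms must go because they carry the distorted ratios. Roughly half the data may be lost.

Remaining peptides will count as cleaved if 1 − enzyme intensity / control intensity rises with dose to at least 20%, and as resistant if they stay level. Rising products will be set aside.

The model will make no predictions for peptides containing Cys, Tyr or His until label-free measurements supply trustworthy examples.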